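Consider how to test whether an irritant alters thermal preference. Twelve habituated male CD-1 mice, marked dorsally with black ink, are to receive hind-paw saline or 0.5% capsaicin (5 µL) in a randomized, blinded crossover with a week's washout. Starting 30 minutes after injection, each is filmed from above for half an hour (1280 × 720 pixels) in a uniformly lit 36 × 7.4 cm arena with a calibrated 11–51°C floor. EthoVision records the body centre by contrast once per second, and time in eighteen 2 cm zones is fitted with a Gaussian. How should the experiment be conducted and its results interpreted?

I make the gradient about 1.1°C per centimetre, or 2.2°C per zone. Could the tracker misplace the mouse enough to matter? At roughly 0.3 mm per pixel, resolution is ample, and a centroid error of a few millimetres means only a few tenths of a degree. Faking a 2°C shift would take nearly 2 cm of treatment-dependent error, which is implausible under uniform lighting.

The ink could also smell, provoke grooming or absorb lamp heat, but once dry and under cool lighting it should do little, and it is present in both sessions. Capsaicin at 5 mg/mL needs a solubiliser, which might itself sting. I expect that to be minor after 30 minutes beside 25 µg of capsaicin, though I would put the same amount in the saline.

I would run the crossover as planned, with consistent mid-back marks, convert zones to measured floor temperatures, and compare each mouse's fitted peaks between treatments. I would check the fits against raw occupancy and movement, so that sitting in a corner isn't read as preference. I expect a cooler peak after capsaicin, consistent with heat hypersensitivity, although thermoregulatory cool-seeking could contribute. No shift would mean no detectable change in preference at 30–60 minutes, without excluding an earlier effect.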